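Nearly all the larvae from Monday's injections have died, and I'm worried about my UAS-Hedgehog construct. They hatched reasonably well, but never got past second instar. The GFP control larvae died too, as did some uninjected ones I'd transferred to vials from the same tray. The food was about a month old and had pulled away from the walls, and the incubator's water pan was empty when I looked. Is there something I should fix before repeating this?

Yes, fix the food and humidity. The larvae almost certainly dried out or couldn't feed, as food pulling away from the walls is a sign of dehydration. Since the GFP and uninjected larvae died too, nothing here points to your Hedgehog construct, and I'd inject it again unchanged.

1. Use fresh food, ideally under a week or two old, and discard the old tray. Score the surface and add a few drops of water and a dab of wet yeast paste so small larvae can feed easily.
2. Refill the pan and aim for 60 to 70% humidity at 25°C. Check with a separate thermometer and hygrometer in case the incubator is also running hot.
3. Keep injected embryos in a humid box, then move larvae promptly, about 30 to 50 per vial, as sparse cultures tend to dry out or grow mold.
4. Look at the vials daily and add a drop or two of water if the surface looks dull or cracked.

Move any survivors onto fresh food today, since they could still give you founders. Include the same two controls when you repeat. If those still die, try food from another source and a different incubator. Only if they thrive while the Hedgehog larvae die would I suspect the construct, and then I'd start by halving the DNA concentration.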